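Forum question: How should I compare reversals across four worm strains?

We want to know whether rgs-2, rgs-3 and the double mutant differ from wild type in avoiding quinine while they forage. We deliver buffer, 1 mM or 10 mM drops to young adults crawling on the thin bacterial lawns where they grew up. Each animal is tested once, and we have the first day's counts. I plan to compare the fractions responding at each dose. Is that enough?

Best answer: Yes, the ordinary comparison suits your experiment.

These strains cause trouble when they are moved to unseeded plates before testing. As deprivation continues, they pass from looking defective to looking hypersensitive, at roughly 30 minutes for the singles and 45–60 for the double. Those timings are only a guide, but they mean that one shared wait can give the wrong direction. Such experiments need a series lasting at least an hour, with wild type at every point.

Your animals are tested on the lawns where they grew. Deprivation never begins, so you cannot catch the strains at different stages of it. Go ahead as follows.

1. Match age, temperature and lawn preparation across strains. Check that food remains on every plate, and score animals that are within the lawn.
2. Code the plates so that the scorer does not know the genotypes. Mix the testing order and include wild type in every session.
3. Place a drop ahead of a forward-moving animal and record whether it reverses within four seconds of contact. Keep all three solutions. Buffer measures responses to the drop itself, the dilute dose can reveal heightened sensitivity, and the strong dose can reveal failure to respond.
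4. Collect at least 40 animals per strain and solution across three days. That estimates differences only to about 20 percentage points, so plan for more if smaller effects matter.
5. At each dose, subtract the wild-type fraction from each mutant fraction and give a confidence interval. Use logistic regression with genotype and day as predictors, and adjust for the multiple comparisons.
6. Report each result with its dose, and state that the animals were on food.

Your conclusions will apply to feeding animals, which is what you asked about. A deprivation series would answer a separate question.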